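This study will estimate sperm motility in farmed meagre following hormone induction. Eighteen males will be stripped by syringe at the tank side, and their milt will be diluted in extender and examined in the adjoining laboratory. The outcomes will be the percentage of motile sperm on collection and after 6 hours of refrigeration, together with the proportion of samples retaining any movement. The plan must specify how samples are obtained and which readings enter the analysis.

Dilution will take place during collection. In cultured Senegalese sole without hormone treatment, milt diluted a few minutes after dry collection has lower motility and keeps less well than milt drawn straight into extender. The benefit in induced meagre is unknown, but the precaution is cheap and is adopted as a starting point. Each syringe will hold four parts extender before one part milt is drawn in. Samples will be chilled immediately, read within a target of 30 minutes, and read again after 6 hours at 4°C, with all zeros included in the analysis.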